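Most microbiologists would assume that a culture whose optical density stays flat isn't growing. In dark wood extract, however, bacteria can lighten the liquid while their numbers cloud it. The changes offset each other, and a sterile blank, which the bacteria never touch, gives no warning.

Brain imagers can get the opposite error. When a mouse starts running, fluorescence seen through its skull can jump regardless of calcium, possibly because light-absorbing blood is squeezed from vessels. In both fields, the event under study also alters the optical backdrop.

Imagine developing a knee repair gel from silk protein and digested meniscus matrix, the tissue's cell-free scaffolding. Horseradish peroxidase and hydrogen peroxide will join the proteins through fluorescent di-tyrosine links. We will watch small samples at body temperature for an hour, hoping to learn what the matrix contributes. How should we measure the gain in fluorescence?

Again, one reading combines product and surroundings, so fading in either subtracts from the total. The matrix glows at the same wavelengths as the links and, like the wood extract, it fades. Its contribution could be underrated.

The fading lasts about ten minutes after both reagents go in, and deepens with extra peroxide. A reading taken beforehand misses it, as does a peroxide-free sample. So give matrix alone and silk alone the full treatment, reading at least every five minutes. Count the matrix's gain from its lowest point, noting the drop separately, and count the others from the start. Then compare the blend with the two gains added together, allowing that ingredients may behave differently when mixed.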